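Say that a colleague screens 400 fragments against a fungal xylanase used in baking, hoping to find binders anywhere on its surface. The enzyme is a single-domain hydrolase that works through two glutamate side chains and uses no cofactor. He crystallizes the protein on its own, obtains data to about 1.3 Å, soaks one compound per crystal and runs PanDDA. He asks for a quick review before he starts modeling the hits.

His procedure is appropriate. Unliganded crystals can cause trouble when an enzyme is grown without a cofactor that would otherwise order its binding loops, because the disordered loops can fill a PanDDA analysis with false events. This xylanase uses no cofactor, so nothing of that kind has been left out and there is no cofactor-bound form to compare. Crystals of the protein alone are the natural material for his screen. He should go on to inspect the event maps, build the fragments they support and refine the complexes as usual.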